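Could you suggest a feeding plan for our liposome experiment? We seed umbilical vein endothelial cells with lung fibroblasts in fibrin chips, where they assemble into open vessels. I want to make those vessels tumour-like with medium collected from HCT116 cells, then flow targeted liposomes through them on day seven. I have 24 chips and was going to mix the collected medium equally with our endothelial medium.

Use one-third conditioned medium instead. At half or more, vessels keep sprouting and widening until perfusion becomes unreliable, so your liposomes may never reach their target.

Condition 20 mL with about one million tumour cells for five days and clear the debris. Give the chips complete medium for 24 hours, then withdraw supplemental VEGF and FGF, including from controls. From 48 hours, mix 1 mL conditioned medium with every 2 mL fresh medium containing the remaining supplements at 1.5 times normal strength. Restore a 10 mm reservoir height difference and reverse flow daily. Replace medium every 48 hours, or daily if reservoirs are tiny.

Spend some chips on a pilot first. The dose limit rests on qualitative evidence from one tumour line, so include a lower fraction and a matched cell-free medium control. Also compare withdrawal with continued VEGF and FGF, with and without conditioning, because some labs get perfusable unconditioned networks without withdrawal.

Choose a condition whose vessels are tortuous yet reliably pass 70 kDa dextran on day seven, and check each chip before adding liposomes.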